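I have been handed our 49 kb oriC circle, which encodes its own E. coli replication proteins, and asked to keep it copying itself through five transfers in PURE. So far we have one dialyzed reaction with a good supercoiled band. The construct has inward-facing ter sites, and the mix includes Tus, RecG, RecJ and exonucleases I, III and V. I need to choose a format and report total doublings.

My instinct is to order emulsion oil, because shorter circles will borrow the shared proteins and outrun mine. But they have to exist first. They probably arise when large circles break and are religated, so slowing their formation may be enough for five transfers. The nucleases alone won't do that.

I'll stay in bulk and put 8% (w/v) dextran 200,000 in both the reaction and the outer buffer, every round. I'll start with 50 pM circle in 10 µl against 150 µl, using a 6–8 kDa membrane and shaking for nine hours at 37°C. A dextran-free series must run alongside for at least three rounds, since the two may look alike at first.

After letting intermediates finish in an aliquot, I'll quantify the full-length supercoiled band against standards on 0.5% agarose. Output divided by input gives both the fold amplification and my next dilution. Summing log2(fold) gives total doublings.

I expect late lanes to resemble early ones, but I'll sequence the endpoint for origin mutations. The mechanism is unproven, and a longer series might still need droplets.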